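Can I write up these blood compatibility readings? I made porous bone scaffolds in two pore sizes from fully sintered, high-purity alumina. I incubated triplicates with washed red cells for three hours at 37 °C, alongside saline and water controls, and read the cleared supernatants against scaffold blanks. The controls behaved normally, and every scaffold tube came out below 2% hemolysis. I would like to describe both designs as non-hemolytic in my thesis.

Yes, you can, as long as you state the test conditions.

A three-hour result would be too early for a ceramic that dissolves or trades ions with the buffer, such as a calcium magnesium silicate. Those materials keep changing the liquid around the cells, so samples that pass together early can cause very different amounts of lysis by the next day. They need readings at one and 24 hours, each with its own controls.

Yours are sintered, high-purity alumina, which is practically inert in saline. Changing the pore size alters the surface area, but it does not make the ceramic reactive. There is no continuing change in the medium to wait for, so the usual incubation answers your question.

Report the mean and spread for each design, using blank-corrected absorbances in the formula hemolysis (%) = 100 × (sample − saline)/(water − saline). Give the scaffold mass, liquid volume and cell concentration too. Then write, "Both alumina scaffolds were non-hemolytic after three hours of direct contact at 37 °C."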